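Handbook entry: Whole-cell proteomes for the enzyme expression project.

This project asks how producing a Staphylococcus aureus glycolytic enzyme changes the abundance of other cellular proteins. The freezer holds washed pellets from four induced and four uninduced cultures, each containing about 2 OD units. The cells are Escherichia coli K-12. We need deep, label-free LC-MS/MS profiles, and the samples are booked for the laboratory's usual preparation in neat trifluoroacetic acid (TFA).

Use the usual TFA preparation. Brief acid treatment can lose most peptide identifications when the cells being lysed are S. aureus, and untested organisms need a comparison with bead-beating. These cells are ordinary E. coli, for which TFA gives comparable depth. The origin of the expressed gene is no reason to change the lysis.

1. Remove residual liquid from each pellet, so that the acid stays concentrated. Interleave induced and uninduced samples to keep handling order from mimicking an induction effect.
2. Add 50 µL of neat TFA in a fume hood, wearing suitable gloves and eye protection. The acid is volatile and corrosive.
3. Incubate for 5 minutes at 55 °C. This is sufficient for E. coli, and much hotter treatment risks hydrolysing the proteins.
4. Carefully add 450 µL of 2 M Tris base and mix. Check that the pH is near 8, because alkylation and trypsin both need mildly alkaline conditions.
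5. Reduce and alkylate with 10 mM TCEP and 40 mM chloroacetamide for 5 minutes at 95 °C. This opens disulfide bonds and prevents them from re-forming.
6. Measure protein with an assay compatible with these reagents, and take 20 µg per sample. Equal inputs keep the digests consistent.
7. Dilute fivefold with water, since concentrated salt hinders digestion. Add 0.4 µg of trypsin, a 1:50 ratio, and incubate overnight at 37 °C.
8. Acidify the digests and desalt them on C18, so that salts do not interfere with electrospray.
9. Inject equal peptide amounts in random order with one acquisition method. This keeps loading differences and instrument drift from biasing either group.
10. Search against the E. coli proteome plus the plasmid-encoded proteins, so that the enzyme's peptides are assigned correctly. Then compare normalised protein abundances between induced and uninduced cultures.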